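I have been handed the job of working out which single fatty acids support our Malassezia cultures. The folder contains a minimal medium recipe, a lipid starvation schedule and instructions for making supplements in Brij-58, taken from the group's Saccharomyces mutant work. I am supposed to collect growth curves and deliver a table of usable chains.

My table could end up full of false negatives. Starved M. furfur and M. pachydermatis do not grow in Brij-58 even on oleic or palmitic acid, and any faint growth without starvation might just be leftover lipid. I will supply each acid at 1 mM in 1% Tergitol NP-40 instead. That should let those two acids support good growth without the detergent feeding anything. Since this is known for just one strain of each species, I will begin by trying ours in both detergents, with palmitic acid present and absent.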